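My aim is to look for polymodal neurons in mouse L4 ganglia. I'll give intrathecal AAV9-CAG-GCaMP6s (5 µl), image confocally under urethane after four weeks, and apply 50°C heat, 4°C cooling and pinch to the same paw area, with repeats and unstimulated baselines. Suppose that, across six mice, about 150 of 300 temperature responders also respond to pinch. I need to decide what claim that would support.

Let's imagine that the overlap proves wrong despite quiet baselines and reproducible responses. We would need something that happens only during stimulation and makes one cell appear to have two sensitivities.

Pinch could move the ganglion, or light from an active neighbour could spill into our outline. To explain the result, this would have to affect most of 150 cells. Movement produces abrupt, shared changes, whereas GCaMP6s responses fill individual somata and decay over a second or more. With registration and separate outlines, we might misclassify a few cells, but hardly that many.

Next, we could be touching the paw when we change its temperature, so pure mechanoreceptors would pass as thermal responders. Unstimulated baselines would miss that. However, those cells would respond at contact, for both heat and cold, instead of following temperature. Keeping the probe in place or applying it at neutral temperature separates the two readily.

Finally, repeated heat and pinch could sensitise the skin. That would have to recruit dozens of previously unresponsive cells, which is unlikely with brief, spaced stimuli and would show as overlap growing after the first round. Meanwhile, substantial overlap fits the established physiology of mechanoheat nociceptors.

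We can therefore claim that about half of the labelled, temperature-responsive L4 neurons also respond to pinch under urethane, and are polymodal by that definition. We should report heat and cold separately. The figure does not describe all ganglion neurons, and the remainder are not proven unimodal, since pinch may miss some receptive fields.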